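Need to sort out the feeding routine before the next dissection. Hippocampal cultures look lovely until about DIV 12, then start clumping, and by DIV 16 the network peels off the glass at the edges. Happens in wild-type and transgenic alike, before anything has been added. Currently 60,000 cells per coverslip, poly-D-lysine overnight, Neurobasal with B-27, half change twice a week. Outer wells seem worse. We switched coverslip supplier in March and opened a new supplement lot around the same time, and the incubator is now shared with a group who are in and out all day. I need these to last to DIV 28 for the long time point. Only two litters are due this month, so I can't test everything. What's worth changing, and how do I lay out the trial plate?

I'd tackle evaporation and the glass before changing the feeding. Worse outer wells suggest drying, while clumping and peeling suggest poor adhesion. The supplement lot comes third.

1. Protect every plate. Fill the outer wells and gaps with sterile water, top up the incubator pan and use the back of a shelf. Weigh a medium-only plate weekly to check losses.
2. Clean the new coverslips overnight in nitric acid in a fume hood, rinse thoroughly and sterilise. Coat overnight with 0.1 mg/ml poly-D-lysine in borate buffer, pH 8.5, then wash three times.
3. Keep your density and half changes, adding warm medium slowly down the wall without uncovering the cells.

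For litter one, assuming 24-well plates, use the inner eight wells of three plates. Cross current versus acid-cleaned glass with current versus another B-27 lot, giving two wells per combination per plate, with positions shuffled. Add a fourth plate run the old way. Photograph at DIV 12, 16, 21 and 28.

If all protected wells survive, evaporation was the problem. Otherwise, see whether failure follows the glass treatment or lot. Time permitting, give litter two whichever looks best at DIV 16 to 21.

If everything peels, return to the old coverslip supplier or try polyethyleneimine coating. Adding laminin at 5 µg/ml over the lysine is another useful fallback.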